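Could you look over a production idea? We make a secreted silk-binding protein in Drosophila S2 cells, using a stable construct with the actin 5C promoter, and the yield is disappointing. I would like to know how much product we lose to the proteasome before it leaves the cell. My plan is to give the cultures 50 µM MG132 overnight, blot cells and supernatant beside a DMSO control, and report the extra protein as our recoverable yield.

You may get less protein, even if the proteasome does consume some. A constitutive promoter does not guarantee steady mRNA during long, strong MG132 treatment, and losing transcript can weaken both cell and supernatant bands severalfold. Support for this is limited and may not carry over to insect cells, so check directly.

Harvest RNA from every culture you blot. Treat it with DNase, include reactions without reverse transcriptase, verify your reference genes at equal RNA input, and calculate the transgene fold change as 2^(−ΔΔCt).

Start with 1–10 µM for 2–8 hours, and keep the mildest condition that builds up polyubiquitin without reducing viability or transcript. If the supernatant signal is faint, concentrate it before considering a longer incubation. Blot the insoluble fraction as well.

If transcript and protein fall together, you cannot say whether any yield is recoverable. Use a short pulse-chase to follow labelled product across all three fractions. Slower loss of that total with both MG132 and epoxomicin would support the proteasome as a cause of your poor yield.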